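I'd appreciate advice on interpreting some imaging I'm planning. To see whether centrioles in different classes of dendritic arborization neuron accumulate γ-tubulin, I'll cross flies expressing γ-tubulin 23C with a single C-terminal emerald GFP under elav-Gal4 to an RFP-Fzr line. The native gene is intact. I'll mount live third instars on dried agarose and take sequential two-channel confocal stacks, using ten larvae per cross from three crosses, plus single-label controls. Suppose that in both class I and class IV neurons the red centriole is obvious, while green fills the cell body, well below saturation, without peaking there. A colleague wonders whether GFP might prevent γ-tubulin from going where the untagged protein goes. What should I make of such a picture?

Let's follow the tagged γ-tubulin from synthesis to pixel. Once made, it has to fold, join its partner proteins in γ-tubulin complexes and be recruited around the centriole. Whatever doesn't make that journey stays in the cytoplasm, where it still glows.

Could GFP block one of those steps? For that to explain our picture, it would have to prevent recruitment almost completely. Yet C-terminal GFP fusions of γ-tubulin are standard centrosome markers, including in flies, and native protein is present here to form mixed complexes. A subtle functional defect is possible, but wholesale exclusion is unlikely.

Next, the tagged protein competes with native protein for limited partners, and the excess raises the background. Could that hide a focus? As a rough estimate, a confocal volume of 0.1–0.2 femtolitres holds about 100 molecules at a cytoplasmic concentration of 1 micromolar. An active centrosome packs many hundreds to thousands of γ-tubulins into a similar space. Stronger expression raises the background, but it also raises the tagged share of those complexes. We would need very heavy overexpression to bury such a centrosome, although a few dozen molecules on a centriole could easily disappear.

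Finally, the light has to reach our detector. The obvious red spot tells us that we have the right position and focal plane, the stacks cover any small chromatic offset, and the unsaturated green channel leaves room for a peak. Sequential scanning and single-label controls take care of bleed-through.

So we should read this as evidence that centrioles in both class I and class IV neurons do not appreciably concentrate γ-tubulin at this stage, and are unlikely to be conventional active centrosomes. We can't claim that they have none, or that they never nucleate a microtubule. Showing the same fusion at centrosomes in dividing neuroblasts, or staining native γ-tubulin in these neurons, would answer your colleague directly, but I would expect the reading to hold.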